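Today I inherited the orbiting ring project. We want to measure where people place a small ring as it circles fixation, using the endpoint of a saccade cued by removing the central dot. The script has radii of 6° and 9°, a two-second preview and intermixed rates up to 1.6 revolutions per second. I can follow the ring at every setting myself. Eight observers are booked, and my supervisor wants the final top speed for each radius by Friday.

The eyes land inside a revolving target's path at rates well below those that defeat attention, and the shortfall seems to depend mainly on linear speed. Being able to follow the ring therefore tells me little. On the 9° orbit, 1.6 revolutions per second is about 90°/s, so I should expect saccades to get only about 60% of the way. I cannot call that perceived position.

I want amplitudes averaging at least 0.85 of the radius. Putting that gain into v_max = −100 ln[(g − 0.39)/0.56] yields roughly 20°/s. Since one lap is 2πR degrees long, Friday's answer is 0.53 revolutions per second at 6° and 0.35 at 9°, or 0.35 for both if rates must match.

Before committing, I will try 0, 10, 20 and 30°/s, erasing the ring at saccade onset and counting every short landing. The linear-speed rule is less secure than the undershoot itself, so I will refit with observer random effects and check for a remaining radius effect. Direction and amplitude will get separate analyses.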